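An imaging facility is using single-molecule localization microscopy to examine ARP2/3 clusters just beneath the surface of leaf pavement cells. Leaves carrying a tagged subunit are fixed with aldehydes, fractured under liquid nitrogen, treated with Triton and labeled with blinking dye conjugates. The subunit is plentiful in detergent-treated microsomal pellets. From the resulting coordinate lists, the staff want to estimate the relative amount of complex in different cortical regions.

A molecule is recorded only if it stays in the cell, binds antibody and blinks. Expected counts are therefore approximately

C = N × r × a × k + B,

where N is the original number of molecules, r the retained fraction, a the labeled fraction, k the localizations per labeled molecule and B the background.

Better optics cannot distinguish small N from small r. Nor do pellets establish r, since ARP2/3 that withstands 1% Triton in microsomes can still leave aldehyde-fixed cells.

It follows that the complex must be tethered before it can escape. Link amines to thiols with fresh 400 µM MBS for 20 minutes, then fix for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Use PIPES-EGTA-magnesium buffer at pH 6.9 with 0.05% Triton for both, excluding Tris, glycine and thiols. Subsequent permeabilization with 0.1% Triton is tolerated. Whether saponin alone preserves r is unknown.

Untagged leaves estimate B, and actin co-labeling confirms antibody access. No reliable value exists for r, so compare counts with and without MBS under identical acquisition before interpreting regional differences.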